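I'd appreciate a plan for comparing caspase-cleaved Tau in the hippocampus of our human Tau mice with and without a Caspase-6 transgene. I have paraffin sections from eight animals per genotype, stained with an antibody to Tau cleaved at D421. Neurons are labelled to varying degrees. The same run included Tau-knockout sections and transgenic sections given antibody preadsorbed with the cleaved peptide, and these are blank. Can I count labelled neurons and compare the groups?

Yes, go ahead and count them. Cleavage-site staining misleads when the antibody binds something else in the tissue. That happens with the D13 antibody Tau-C6g, which labels paraffin mouse brain lacking its epitope and so calls for a denaturing blot with a digested standard. Your antibody leaves knockout tissue blank and is blocked by its cleaved target under your own conditions. Those are the checks that justify reading the sections directly.

1. Choose sections at matching hippocampal levels, taking the same number at the same spacing from each mouse. Exclude folded or torn tissue before looking at the labelling.
2. Have someone code the slides so that you cannot tell the genotypes.
3. Image everything with identical illumination, exposure and magnification, including the control sections.
4. Outline each subfield using the counterstain, so that the antibody signal does not influence your boundaries.
5. Set one positivity threshold above the background in the knockout sections, and apply it to every image.
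6. Count labelled neurons and total neurons in each outline. The percentage positive is 100 times the labelled count divided by the total. Keep the totals too, since neuronal loss could differ between genotypes.
7. Combine the sections to give one value per mouse for each region. Your sample size is eight per group.
8. Compare genotypes with Welch's t-test if the values are reasonably distributed. Plot every animal, give the difference with its confidence interval, and correct for multiple comparisons if you test several subfields.

Show the knockout and preadsorption images alongside representative fields, and report the outcome as the percentage of neurons positive for D421-cleaved Tau. Keep the conclusion to that site, since it says nothing about cutting at D13. You do not need to replace this experiment with a blot.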